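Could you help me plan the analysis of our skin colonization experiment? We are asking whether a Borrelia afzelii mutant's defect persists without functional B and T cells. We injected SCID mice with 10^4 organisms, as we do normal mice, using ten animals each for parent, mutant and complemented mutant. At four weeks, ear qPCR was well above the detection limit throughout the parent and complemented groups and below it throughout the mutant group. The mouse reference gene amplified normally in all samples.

You can answer this with the animals you have already run. Borrowing a dose from normal mice causes trouble when it lets the mutant match its parent in the more permissive host, which can be mistaken for proof of immune evasion. Your mutant was undetectable in SCID ears while its parent thrived, so 10^4 distinguishes them and lower doses are unnecessary.

First, tabulate positive ears per group and compare mutant with parent using Fisher's exact test.

Next, plot every burden, marking the mutant samples as below detection. Subtract the log10 detection limit from the parent's mean log10 burden, using the same units. Present this as a minimum gap, because the mutant could lie anywhere beneath that limit.

Then show the complemented group as evidence that losing this gene caused the failure.

Finally, state that the ear colonization defect persists without adaptive immunity at this dose. Attachment and resistance to innate defenses are both possible explanations, and the gene might still have a further role against antibodies or T cells.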